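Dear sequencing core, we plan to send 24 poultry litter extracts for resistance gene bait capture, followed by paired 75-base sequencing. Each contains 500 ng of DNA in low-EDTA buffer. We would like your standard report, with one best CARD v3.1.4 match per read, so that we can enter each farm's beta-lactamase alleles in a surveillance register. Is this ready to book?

The extracts sound suitable, but the report would draw allele names from reads covering only a small part of each gene. If a database includes both a sequence and trimmed versions of it, even a perfect match cannot choose among them. Reporting just one match conceals that uncertainty and can multiply the apparent number of genes.

This happens with shotgun reads in v3.1.4, where OXA-33 and OXA-140 are trimmed versions of OXA-4. We suspect capture will behave similarly, since enrichment adds reads without lengthening them. A farm with one allele could enter the register with two wrong ones.

Please book the run with an extended analysis. We will keep tied hits to measure the ambiguity, align the reported references against their families, and trace each contained entry to its full-length allele. We will then assemble each sample and map reads back to verify the distinguishing positions. Your report will list the family, supported allele and merged labels. Where assembly fails, please don't enter OXA-1 as a stand-in. Use wording such as "OXA-1 family, probably OXA-4, detected through partial entries OXA-33 and OXA-140."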